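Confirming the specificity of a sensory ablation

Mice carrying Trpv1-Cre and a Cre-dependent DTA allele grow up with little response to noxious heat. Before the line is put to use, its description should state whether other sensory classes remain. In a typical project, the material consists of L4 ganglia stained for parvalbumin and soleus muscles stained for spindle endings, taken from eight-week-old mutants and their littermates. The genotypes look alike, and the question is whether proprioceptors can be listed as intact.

Such results arise even when proprioceptors have died, because these neurons differ molecularly by muscle target. Embryonic Trpv1 expression lets Cre recombine in some that supply back muscles and contact the median motor column. Back-type cells form roughly 10% of L3-L4 proprioceptors but 60% at mid-thoracic levels, so killing half would lower the counts by 5% and 30%, leaving the soleus normal. The true loss must be measured. Before declaring sparing, compare genotypes for parvalbumin neurons per T6-T9 ganglion, absolute numbers of innervated erector spinae spindles, and VGLUT1 boutons on median column motor neurons.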